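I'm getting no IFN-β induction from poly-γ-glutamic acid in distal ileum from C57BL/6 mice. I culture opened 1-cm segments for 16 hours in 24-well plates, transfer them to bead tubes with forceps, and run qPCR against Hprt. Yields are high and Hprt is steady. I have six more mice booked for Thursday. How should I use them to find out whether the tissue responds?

Most people would start with a time course, assuming they had missed an early peak. First examine what your forceps leave behind. Over 16 hours, villi detach with their epithelium and immune cells, and they may hold all the measurable induction. The wall supplies plenty of RNA and Hprt regardless.

On Thursday, pair treated and control segments within each mouse by whether they have a Peyer's patch. Villi from patch-bearing segments may respond more, although the evidence is limited, so analyze both types.

Harvest on ice. Rinse the segment and well with cold PBS, combine those rinses with all the medium using a wide-bore tip, and spin at 4 °C. Five minutes at 500 × g is a starting point, so check a spare pellet for villi. **Lyse the pellet at once as its own sample**, and homogenize the wall separately.

For each fraction, subtract the Hprt Cq from the target Cq, then calculate 2^−(treated ΔCq − control ΔCq) per mouse. If everything stays flat, try earlier times and verify the agonist's activity.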